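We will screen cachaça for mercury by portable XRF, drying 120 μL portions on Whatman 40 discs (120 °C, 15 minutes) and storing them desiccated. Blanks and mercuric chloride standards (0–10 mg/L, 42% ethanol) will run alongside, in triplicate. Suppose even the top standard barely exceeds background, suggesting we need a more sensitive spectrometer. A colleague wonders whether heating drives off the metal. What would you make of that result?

The top standard places only 1.2 μg of mercury on the disc. It arrives largely as neutral HgCl₂ molecules, which travel outward with the solvent and find few strong binding sites on cellulose. During the first minutes in the oven, the ethanol and water leave. The molecules then lie thinly spread over hot fibres, exposed to air for the rest of the 15 minutes.

Mercuric chloride is appreciably volatile in that state. Its vapour pressure at 120 °C is roughly a few tenths of a millimetre of mercury, enough for about a millilitre of saturated air to hold the entire deposit. Adsorption may retain some, but the oven offers ample air and time for a major loss. Any mercury reduced to the element escapes even more readily, and loss can continue in the desiccator. The disc that reaches the spectrometer has probably lost much of its analyte, and standards treated alike cannot reveal how much.

Sensitivity is also a fair concern. Even with complete retention, spreading over roughly 5–10 cm² gives only 0.1–0.2 μg/cm², which may be marginal for a portable instrument. This experiment cannot establish that limit, however, because the amount remaining on the paper is unknown.

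The colleague is probably right, although the mercury would leave mainly as its chloride, and the result does not yet justify a new spectrometer. The next step is to compare oven-dried top standards with spots dried at room temperature, with and without a sulfur-based trap such as dithiocarbamate, and read promptly. Heating should be vented to a fume hood. A restored Hg Lα peak near 9.99 keV would confirm preparation loss. If trapped spots remain weak despite independently verified recovery, sensitivity is limiting too. Screening at realistic μg/L levels will in any case require preconcentration or cold-vapour analysis.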